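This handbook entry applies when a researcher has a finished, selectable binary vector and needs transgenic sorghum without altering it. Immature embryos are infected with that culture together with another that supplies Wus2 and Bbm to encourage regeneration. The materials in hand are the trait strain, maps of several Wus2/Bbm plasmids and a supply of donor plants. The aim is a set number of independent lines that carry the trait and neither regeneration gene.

1. **Choose a plasmid with PLTP driving both Wus2 and Bbm.** Trait-only cells need WUS from their neighbours, so expression must be strong. Weak Axig1:Wus2, although effective in single vectors, can yield nothing here. The evidence is limited, so confirm recovery in your first batch.
2. Suspend each culture (thymidine-auxotrophic LBA4404 with an accessory virulence plasmid) to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Mix nine parts trait to one part morphogene to favour trait-only cells.
3. Infect 1.5–2 mm embryos for five minutes, including single-culture controls. Co-cultivate for seven days in darkness at 24°C, then rest for seven.
4. Mature under selection (20 mg/L hygromycin for hph) and root without it. If delivery is good but trait-bearing shoots never appear, revisit step 1 before adding embryos.
5. Test trait, marker and morphogenes by PCR, because escapes and morphogene carriers must be discarded.
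6. Compare siblings by adaptor-ligation PCR with a wild-type control, because plant counts overstate events.
7. Plan on roughly ten embryos per usable event, doubled for safety, and revise for your genotype.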